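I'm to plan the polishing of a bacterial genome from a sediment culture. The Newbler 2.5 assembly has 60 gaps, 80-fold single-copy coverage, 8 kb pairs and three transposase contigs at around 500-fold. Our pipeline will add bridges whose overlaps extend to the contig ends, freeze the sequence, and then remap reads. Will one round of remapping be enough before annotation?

The obvious concern is too few reads for a reliable consensus, but 80-fold is ample.

What about the order of operations? A yes-or-no gate comes first, and all my checking is spent on what gets through. If the gate relies on a trait that some correct candidates lack, I'll lose that whole group while the survivors look excellent. Microbiologists meet this when they sort gut bacteria for binding to a protein, then drop species undetected in the starting sample. Rare, real binders never reach the confirming assay.

Which correct bridges would fail my gate? Each transposase contig represents about six loci, and its tip may well carry on into the flank of only one. At the others, the alignment would stop early and the gap stay open. No number of polishing rounds can polish a fill that was never inserted. Forcing the merge would put another locus's DNA there.

So the joining step has to change before I count rounds. I'll BLASTN the last 1,000 bases on each side of every gap against all contigs, starting at over 95% identity within the match. I'll accept correctly oriented overlaps into the gap despite stray repeat tips, trim those tips, and keep the unique flank, with overlaps counted once. Then I'll remap, revisiting any join with depth below about five before freezing the sequence.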